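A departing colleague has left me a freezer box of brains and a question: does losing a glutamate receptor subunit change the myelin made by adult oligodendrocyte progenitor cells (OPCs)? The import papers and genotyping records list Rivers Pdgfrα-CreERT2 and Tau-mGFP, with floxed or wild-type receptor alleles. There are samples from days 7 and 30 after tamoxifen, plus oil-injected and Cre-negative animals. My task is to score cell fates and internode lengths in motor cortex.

The driver is the Rivers line, and with Tau-mGFP that is the first thing I need to know. The similarly named Kang BAC Pdgfrα-CreER line, although clean with Rosa26-YFP, can turn this reporter on so widely that single cells disappear into the signal, even with one tamoxifen dose. The evidence for that is slim and concerns that particular pair. Both the paperwork and the genotyping put my mice outside it. This is an appropriate tracing cross, so I will analyze it in the normal way.

I will begin by staining both time points for GFP and PDGFRα, with the oil and Cre-negative sections in the same batch as routine controls. Then I will collect confocal stacks from matched cortical fields, blind to genotype.

Next comes the fraction of OPCs carrying GFP. I expect only a subset to be green, and I need that fraction to be comparable between genotypes before I interpret their descendants.

Each green cell then goes into one of three classes. PDGFRα-positive cells are OPCs, PDGFRα-negative cells without internodes are premyelinating, and cells with internodes are myelinating. In control motor cortex at day 30, something like a fifth should be myelinating, so plenty of green progenitors will be no surprise. I will trace complete internodes from the myelinating cells, summarize lengths and class proportions for each animal, and compare the groups.

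I also need a measure of receptor loss that does not rely on GFP. This driver reaches roughly half of OPCs, which could soften a real effect.

For the eventual claim about oligodendrocyte production, particularly a negative one, I will request the usual confirmation in Kang mice without Tau-mGFP. That means 0.2 mg/mL EdU in their water from day 7 for about 24 days, checking that virtually all OPCs take it up, and comparing EdU-positive, CC1-positive densities. The tracing itself can go ahead with the brains I have.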